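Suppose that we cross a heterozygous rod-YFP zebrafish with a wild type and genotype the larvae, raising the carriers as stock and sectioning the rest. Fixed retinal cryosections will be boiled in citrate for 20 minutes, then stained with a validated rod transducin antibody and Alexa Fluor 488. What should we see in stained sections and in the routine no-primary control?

Reading a stain in a reporter's channel raises the question of what processing leaves intact, since detectable features can be unexpectedly hardy. Certain sugars, for instance, endure protein blotting, which probably explains why antibodies against a sugar-bearing lipid give bands there. Similarly, rod YFP can endure boiling and imitate a green stain. Findings differ among laboratories, so carriers need an unstained, treated section checked before that channel is used.

But a reporter can survive only if it was there to begin with. These carriers go to the nursery, and the sectioned larvae have no YFP gene. Expect green rods with the antibody and only ordinary tissue background without it. Keep the 488 secondary, and read rod signal above that control as transducin staining.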